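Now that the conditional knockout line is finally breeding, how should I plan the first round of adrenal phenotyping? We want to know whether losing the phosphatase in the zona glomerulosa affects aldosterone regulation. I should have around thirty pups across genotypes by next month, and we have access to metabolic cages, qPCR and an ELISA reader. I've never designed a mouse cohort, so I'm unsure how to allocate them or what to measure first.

I'd compare knockouts with littermate controls, measuring 24-hour urinary aldosterone at baseline and after a dietary challenge, then collecting blood and adrenals. Each mouse provides its own baseline, and the challenge can expose a defect that renin compensates for at rest.

Genotype first, because your cross determines how many pups are usable. A Cre-positive flox/flox by flox/flox cross gives about 15 knockouts and 15 controls, or seven or eight per sex and genotype. That will only detect fairly large effects, so put everyone through the same sequence:

- At 10 to 12 weeks, acclimate mice to metabolic cages for two or three days, then collect two 24-hour urines for aldosterone and creatinine. Record weight and food intake.
- After a week's recovery, feed a high-potassium diet (about 2 to 3% potassium) for a week, repeating the collections on the last two days. Choose low sodium instead if you suspect the phosphatase acts in angiotensin II signaling.
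- Cull on the diet at a fixed time of day with minimal handling, since stress raises aldosterone within minutes. Take plasma for aldosterone, renin and corticosterone, plus heparinized blood for potassium if you can borrow an analyzer.
- Weigh both adrenals. Freeze one for qPCR of Cyp11b2, Star and Cyp11b1, and fix the other for histology and CYP11B2 staining.

Confirm deletion early in a spare pair by staining or in situ hybridization against the deleted region, because other zones can mask the loss in whole-gland qPCR. If your driver is a Cyp11b2 Cre knock-in, it disrupts one copy of aldosterone synthase, so keep it heterozygous and start breeding Cre-only controls now.

Balance genotypes across cage runs and ELISA plates, work blind, and analyze the sexes separately. If your phosphatase is calcineurin, aldosterone may fall only in females, so pooling could hide the effect. Finally, read aldosterone alongside renin: normal aldosterone with high renin suggests a compensated defect, while normal or high aldosterone with suppressed renin suggests autonomous production.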